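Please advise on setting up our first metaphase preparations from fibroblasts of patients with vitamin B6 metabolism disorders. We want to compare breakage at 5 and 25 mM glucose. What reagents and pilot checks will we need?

I'd use a standard colcemid harvest, but choose the medium carefully. Ordinary DMEM contains about 20 µM B6, far above plasma levels, which could mask the phenotype. Get B6-free medium and dialysed serum, then add back defined pyridoxine. You also need glucose, mannitol, trypsin, colcemid, KCl, methanol, acetic acid and Giemsa.

Use mycoplasma-free, passage-matched patient and control lines, ideally three of each. Start with 72 hours at 5 or 25 mM glucose, plus 5 mM glucose with 20 mM mannitol as an osmotic control. Feed daily so the low glucose isn't exhausted.

At 60 to 70% confluence, add 0.1 µg/mL colcemid for two to four hours. Trypsinise, keeping the medium and washes because they contain mitotic cells. Swell in 0.075 M KCl for 15 to 20 minutes at 37°C, fix three times in fresh 3:1 methanol and acetic acid, adding it dropwise at first, and drop slides at about 50% humidity. Stain without banding.

Pilot on a control line first. Lengthen colcemid if metaphases are scarce, or swelling if they are crowded. Confirm that you detect breaks after about 50 ng/mL mitomycin C for 24 hours. Then titrate pyridoxine, perhaps from 10 nM to 1 µM, checking that patient cells still divide. High glucose can weaken colchicine arrest in pyridoxal kinase mutant fly brains. This may not apply to fibroblasts, but if patient cells at 25 mM show anaphases despite colcemid, stain for tubulin to check for surviving spindles.

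For the comparison, score 100 coded metaphases per condition in three independent experiments, and include a pyridoxal phosphate rescue.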